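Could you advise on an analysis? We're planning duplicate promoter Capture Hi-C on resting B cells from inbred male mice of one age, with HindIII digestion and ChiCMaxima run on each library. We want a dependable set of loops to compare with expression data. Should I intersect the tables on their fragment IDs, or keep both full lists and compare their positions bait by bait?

People usually worry first about genetic differences between donors, but your inbred mice take care of that. I'd look at how precisely you're asking two sparse measurements to coincide. Where neighbouring positions each collect only a handful of counts, a few extra can decide which one wins, so a real peak moves between repeats.

Each of your libraries holds a small draw of the possible ligation products, and the same loop may be called several fragments apart. An intersection would discard it, leaving many looped promoters apparently without contacts.

Take the second route. Exact agreement between good replicates ranges from under 10% with your caller to about half with GOTHiC, and the higher rate needn't mean better loops. For every call, record how far away the other replicate's nearest call for that bait lies. Pick a tolerance from those distances, trying 20 kb first, and retain calls supported within it in both libraries. Treat them as contact regions, since that width can't single out an enhancer.

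The benefit isn't consistent across labs, so test it. Report both agreement rates with their denominators, and overlay quantile-normalized, smoothed profiles. If the rescued calls are the same loops, they should sit on shared peaks.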